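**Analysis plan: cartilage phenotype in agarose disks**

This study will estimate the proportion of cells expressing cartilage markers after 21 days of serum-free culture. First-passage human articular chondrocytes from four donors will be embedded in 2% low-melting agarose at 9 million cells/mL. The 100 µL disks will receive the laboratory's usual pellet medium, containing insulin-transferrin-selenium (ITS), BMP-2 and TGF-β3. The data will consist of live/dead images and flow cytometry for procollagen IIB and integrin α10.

**Choice of medium.** Reusing a pellet medium in agarose is risky when the cells are marrow mesenchymal stem cells expanded without serum. Those cells can die by day 10, and keeping 5% of their defined expansion medium, SPE-IV, throughout induction protects them. Our cells are chondrocytes, which survive in agarose in the ordinary ITS formulation. We will therefore use the pellet medium unchanged, with no supplemented arm.

**Procedure and analysis.**

1. Disks will be held in 24-well plates in high-glucose DMEM containing 1% ITS, 1% penicillin/streptomycin, 1 mM sodium pyruvate, 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate, 10 ng/mL TGF-β3 and 50 ng/mL BMP-2.
2. Medium will be renewed on days 1, 2 and 3, and then every two to four days until harvest.
3. Routine live/dead images will be taken of undigested disks around day 10. Viability will be calculated as live cells divided by all cells counted.
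4. On day 21, each disk assigned to cytometry will be incubated for one hour at 37°C in 500 µL of agarase at 100 U/mL.
5. Recovered cells will receive a fixable viability dye and the integrin α10 antibody. They will then be fixed, permeabilized and stained for procollagen IIB.
6. Debris, doublets and dead cells will be gated out. Thresholds will be set from negative staining controls by the same rule for all donors. The dead fraction in this suspension will not be reported as culture mortality, because recovery from the gel may damage cells.
7. The primary outcome will be the percentage of live cells positive for IIB, the cartilage-specific isoform. The α10 percentage will be secondary, since it can miss cells that have a cartilage phenotype.
8. Replicate disks will be averaged within each donor. We will report all four donor values with their mean and range, and confine our conclusions to phenotype at day 21.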